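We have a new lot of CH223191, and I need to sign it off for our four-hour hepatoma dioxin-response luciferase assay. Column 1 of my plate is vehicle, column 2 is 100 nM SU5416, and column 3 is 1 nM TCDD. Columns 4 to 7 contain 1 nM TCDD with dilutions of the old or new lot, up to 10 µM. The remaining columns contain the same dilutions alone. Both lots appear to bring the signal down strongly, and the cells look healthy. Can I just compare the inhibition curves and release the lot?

Comparing the curves is the right test for this plate.

The SU5416 column made me look twice, because that compound is a poor partner for checking CH223191. In brief hepatoma reporter assays, expect 100 nM SU5416 to keep most of its signal even with 10 µM antagonist present. It still acts through the aryl hydrocarbon receptor, but blockade depends on the ligand and its potency, so molar excess is a poor guide. A good lot could look inactive against it. In that situation you would calibrate the antagonist for that agonist and establish dependence with receptor-deficient cells.

On your plate, however, SU5416 never shares a well with the antagonist. Every inhibition curve uses TCDD, the standard positive control for blockade, so carry on as planned.

1. Confirm that column 3 is well above vehicle and within your usual range. That difference is the window in which you measure inhibition.

2. For each lot and concentration, calculate the fraction remaining as (TCDD with antagonist − matching antagonist alone) / (TCDD alone − vehicle). Use column 3 for the agonist value, and leave column 2 out of this calculation.

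3. Plot that fraction against log antagonist concentration. Fit both lots with the same model, provided that the dilutions span the fall in signal.

4. Compare their IC50 values and the inhibition at 10 µM. Repeat with fresh dilutions on separate days, so that the uncertainty includes more than well-to-well scatter.

5. Release the lot if the differences and their confidence intervals fall within your lab's acceptance limits. If it looks weaker, check the stock concentration and look for precipitate before rejecting it.

Record on the release form that the lot was qualified against TCDD. Reports on SU5416 resistance are limited and do not all agree, so anyone who wants to use that pairing should run their own titration with TCDD beside it.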